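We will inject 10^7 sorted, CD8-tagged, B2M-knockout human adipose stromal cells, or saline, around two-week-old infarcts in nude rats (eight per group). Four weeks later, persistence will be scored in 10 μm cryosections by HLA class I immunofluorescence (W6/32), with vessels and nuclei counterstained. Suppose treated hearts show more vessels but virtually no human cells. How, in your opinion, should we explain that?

Let's follow one cell. It is sorted, held in suspension, pushed through a needle and left beside a poorly perfused scar. Many of its neighbours leak out or die within days. Nude rats also retain natural killer cells and macrophages, so we should expect substantial loss over four weeks. A brief burst of secreted factors could leave extra vessels behind, which makes a transient paracrine effect tempting.

But suppose our cell survives. Without B2M, its HLA class I heavy chains cannot assemble properly and are largely retained and degraded. W6/32 recognises a conformational epitope on heavy chain associated with β2-microglobulin, so our living cell appears as just another unlabelled nucleus. Could it borrow rat β2-microglobulin? Very little heavy chain reaches the surface, so we cannot expect useful staining that way. We would see virtually no human cells whether the graft had vanished or thrived, and an ordinary human positive control would still stain perfectly.

We should therefore explain the negative staining as the expected consequence of the knockout, with persistence still unmeasured. The treatment increased vessel numbers, but we cannot tell whether it did so through an early signal, continued secretion or cells residing in vessel walls. We should restain adjacent sections for human nuclear antigen or human-specific lamin A/C, using the knockout cells as a positive control and saline hearts as a negative, and confirm with human Alu qPCR. The CD8 tag offers supporting evidence, although its expression could have been silenced.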